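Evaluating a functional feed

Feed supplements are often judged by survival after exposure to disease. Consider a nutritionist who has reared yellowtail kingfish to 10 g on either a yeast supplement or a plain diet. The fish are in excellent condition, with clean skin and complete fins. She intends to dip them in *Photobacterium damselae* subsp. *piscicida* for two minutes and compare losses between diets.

The undamaged skin matters most here. Briefly dipped, intact kingfish die infrequently and unpredictably even at 10⁷ CFU/mL, so dose adjustment is unlikely to reveal a dietary benefit. Under an approved protocol, give every fish a 1–2 mm tail cut under anesthesia just before dipping, which makes mortality dose-dependent. Evidence is sparse, so pilot 10⁴–10⁷ CFU/mL in cut controls, seeking 60–80% mortality. Once experimental feeding ends, marked groups can share tanks, because uninjured tankmates seldom become infected. Include cut, sterile-bath fish to check for spread. Benefits confined to skin or mucus may go undetected.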